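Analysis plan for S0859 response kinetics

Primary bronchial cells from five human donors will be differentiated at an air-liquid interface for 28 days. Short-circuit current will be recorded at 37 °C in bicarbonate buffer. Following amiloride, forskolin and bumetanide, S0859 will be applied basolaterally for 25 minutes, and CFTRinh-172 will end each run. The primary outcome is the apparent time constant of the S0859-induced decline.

Fits will omit the initial upward transient, tentatively attributed to calcium-activated chloride channels, because it opposes the decline and biases τ. Donor-matched inserts pretreated with CFTRinh-172 will define its duration, and subsequent data will be fitted to plateau + A·exp(−t/τ).

Two sensitivity analyses are conditional. CaCCinh-A01 pretreatment will be used only if it eliminates the transient without reducing CFTR current. Baseline-corrected control traces will be subtracted only if they return to zero, as a sustained fall represents real inhibition. If an unsuppressed transient spans most of the decline, only plateau inhibition will be reported.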